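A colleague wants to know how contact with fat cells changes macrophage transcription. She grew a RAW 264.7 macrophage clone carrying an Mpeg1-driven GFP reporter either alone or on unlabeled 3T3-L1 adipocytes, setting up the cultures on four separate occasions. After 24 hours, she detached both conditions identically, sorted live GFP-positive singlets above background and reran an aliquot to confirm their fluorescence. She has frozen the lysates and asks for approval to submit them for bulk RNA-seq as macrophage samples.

The reporter is carried by a single macrophage clone, and nothing else in the dish has it. That fact makes GFP an adequate identifier in this experiment.

The promoter would deserve scrutiny in an intact transgenic animal. In whole mpeg1.1:GFP zebrafish larvae, for example, dendritic-like cells, NK-like cells, metaphocytes and neutrophils already express the gene at five days. They survive autofluorescence gating and look just as positive on reanalysis, so bulk profiling requires independent evidence of which cells were collected. These cultures contain none of those populations, and the adipocytes have no GFP gene to switch on.

Her approach is sound, and she should finish it in the usual way.

1. Review the saved gates against unlabeled adipocytes and the clone grown alone. These controls establish that the collection window clears the background.
2. Confirm that the same viability and singlet criteria were applied to both conditions. Dying cells and attached neighbors are ordinary sources of unwanted RNA in a coculture sort.
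3. File the reanalysis plots with the sample records. Here, the proportion of GFP-positive cells is a reasonable estimate of macrophage purity.
4. Extract the RNA and check its quantity and integrity. Prepare the libraries together, or balance the conditions across batches, so that processing does not track with treatment.
5. Sequence the libraries and inspect mapping rates, complexity and agreement among replicates to catch any failed preparations.
6. Test coculture against monoculture with setup date in the model. The four independent setups provide the replication, and the tests should be corrected for multiple comparisons.
7. Report the findings as responses of this RAW 264.7 clone, since primary macrophages may behave differently.

I approve submission as proposed. She has no need to build a second reporter or commission a single-cell survey first.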